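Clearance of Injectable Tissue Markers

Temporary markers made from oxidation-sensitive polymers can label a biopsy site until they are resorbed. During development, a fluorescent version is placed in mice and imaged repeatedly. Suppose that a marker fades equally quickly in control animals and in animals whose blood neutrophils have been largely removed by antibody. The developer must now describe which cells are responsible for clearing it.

Such a result cannot show that neutrophils are unnecessary, because survivors may keep entering the marker and oxidizing it. Two further tests are required. Disable the oxidative burst by using gp91phox-deficient mice, with controls of matching sex and background. Separately, ablate immune cells by irradiation, transplant stem cells, and examine markers during recovery. Clearance that fails without the burst and restarts with neutrophil arrival supports an important role for these cells, although neither manipulation is specific to them. Experience beyond hyaluronic acid is thin, so each new polymer needs both tests.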